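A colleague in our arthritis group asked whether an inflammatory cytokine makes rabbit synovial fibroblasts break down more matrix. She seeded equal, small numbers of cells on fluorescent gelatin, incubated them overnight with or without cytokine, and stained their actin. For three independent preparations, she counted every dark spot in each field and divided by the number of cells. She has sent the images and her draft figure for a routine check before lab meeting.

Her total merges digestion under fibroblasts with digestion elsewhere, which can come from secreted protease, including protease carried by vesicles. If the cytokine mainly changes the latter, the figure will understate that response.

She should recount using filled actin masks, dividing covered spots by degrading cells and uncovered spots by cell-free area. She should also follow live cells on that same gelatin, since faster movement could leave extra holes behind. Whether these fibroblasts degrade at a distance is uncertain, and comparison with a coverslip incubated without cells will show whether outside spots exceed background.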